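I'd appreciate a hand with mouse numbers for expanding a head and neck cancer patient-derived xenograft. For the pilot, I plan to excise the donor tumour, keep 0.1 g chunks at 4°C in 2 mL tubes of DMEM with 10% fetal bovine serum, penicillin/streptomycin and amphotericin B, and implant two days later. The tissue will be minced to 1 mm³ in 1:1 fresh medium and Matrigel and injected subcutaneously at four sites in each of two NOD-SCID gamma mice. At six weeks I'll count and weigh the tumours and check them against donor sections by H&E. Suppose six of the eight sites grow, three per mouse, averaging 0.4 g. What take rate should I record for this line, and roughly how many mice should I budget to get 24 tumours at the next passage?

I start with the tissue leaving the donor and spending two days without a blood supply. Some cells will die, but a 0.1 g chunk is only a few millimetres across, and at 4°C its oxygen demand is greatly reduced. Storage would have to eliminate most tumour-forming cells in an inoculum to prevent growth. Six sizeable tumours argue against that, and any storage penalty is already included in the observed rate, provided the next passage is handled the same way.

During mincing and injection, fragments can remain on the blade or in the syringe, or a site can receive mostly necrotic tissue. That could explain the two failures, but those losses also belong in a practical take rate. Three takes in each mouse give no hint of a poor host.

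Then I ask what the injected material becomes. Residual Matrigel could hardly account for 0.4 g at six weeks. A keratin-filled cyst or lymphoid outgrowth could mimic a take, but the planned H&E comparison should reveal either, and neither is likely to explain six masses from an established line. The harvest totals about 2.4 g before trimming and histology, so dividing it among 40 sites allows roughly 50 mg each. I would check that against the amount injected per site in the pilot.

Assuming the histology matches, I would record a take rate of 75% per site (six of eight, with both mice engrafted) at six weeks after 48 hours of cold storage. At three tumours per mouse, eight mice give 24 on average, but would fall short roughly four times in ten even if 75% is the true rate. If you need at least 24, budget ten mice, which should give about 30 and leave some room for the uncertainty of a small pilot.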